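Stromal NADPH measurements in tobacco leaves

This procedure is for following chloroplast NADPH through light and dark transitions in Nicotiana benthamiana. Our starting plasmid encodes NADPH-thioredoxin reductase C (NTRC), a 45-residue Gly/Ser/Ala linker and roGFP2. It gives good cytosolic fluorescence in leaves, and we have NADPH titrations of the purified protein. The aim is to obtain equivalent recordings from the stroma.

1. Cut the linker to 30 residues. Simply adding a transit peptide can fail, because the 45-residue form may not accumulate in chloroplasts. Shortening permits accumulation without weakening the NADPH response.
2. Join the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, the short linker and roGFP2, in that order. Stronger targeting peptides and new linker compositions are untested extras.
3. Build the 45-residue form with the same peptide. The evidence covers just one sensor and two linkers, so check it in your plants.
4. Image both against chlorophyll fluorescence. Diffuse cytosolic signal indicates failed targeting, while no signal could also mean poor expression or degradation.
5. Test the localizing variant with NADPH as a purified dimer, since monomers are unresponsive, and perturb NADPH supply in leaves.
6. Make a control with the same linker and all four NTRC active-site cysteines changed to serines, because roGFP2 responds to dithiothreitol and peroxide even without sensing NADPH.
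7. Calibrate the 405/488 nm ratio by full reduction and oxidation within chloroplasts, and include time-matched untreated leaves to reveal drift.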